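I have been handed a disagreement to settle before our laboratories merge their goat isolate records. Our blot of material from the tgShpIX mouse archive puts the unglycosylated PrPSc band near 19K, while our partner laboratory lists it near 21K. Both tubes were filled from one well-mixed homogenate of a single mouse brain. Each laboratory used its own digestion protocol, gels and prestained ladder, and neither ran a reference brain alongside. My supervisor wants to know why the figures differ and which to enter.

The essential step is to run both tubes side by side on one gel, between known 19K and 21K references. Two estimates taken from different ladders cannot settle a gap this small.

I did wonder about a biological explanation. Separate tgShpIX mice given the same goat BSE can yield different bands, and a uniform result in another line with identical PrP does not predict theirs. When identifying an isolate from such recipients, I would need individual blots and relative transmission efficiencies, with ovine VRQ below both ARQ and bovine PrP mice pointing to BSE.

Here, though, both tubes came from one mixed homogenate of one brain. There is no second recipient to differ from the first. This is an ordinary measurement or handling discrepancy, and more mice would not explain it.

1. I will check the labels and shipping records, then retrieve the partner's remaining material.
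2. I will digest both aliquots and the references together under one proteinase K protocol, since digestion conditions can shift the fragment size.
3. I will load similar, unsaturated amounts in neighbouring lanes and detect them with one core antibody. Both ladders will go on that gel too.
4. I will classify each band by its alignment with the references. If the bands are broad, I will deglycosylate portions with PNGase F to see whether there is a doublet.
5. If the aliquots match, I will attribute the disagreement to procedure and compare the ladders, gels and digests in turn to locate it. If they still differ, I will investigate a swap or damaged sample using the parent homogenate.
6. I will ask the partner to repeat the comparison with the same references.

I will then enter the agreed pattern for that mouse, with its line and the blot method, as a description of that brain.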